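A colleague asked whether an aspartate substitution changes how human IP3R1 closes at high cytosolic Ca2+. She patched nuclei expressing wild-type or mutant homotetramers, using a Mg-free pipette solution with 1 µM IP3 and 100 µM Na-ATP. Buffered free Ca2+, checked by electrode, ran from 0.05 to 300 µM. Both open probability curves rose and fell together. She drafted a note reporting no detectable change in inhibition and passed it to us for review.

Keep the conclusion, and report it with the fitted values and their uncertainty.

Overlapping curves deserve suspicion when they were recorded in saturating free ATP, such as 5 mM without Mg2+. Under those conditions, a mutant with weakened inhibition can close just as wild type does. Her pipettes held 100 µM, close to the type 1 receptor's ATP EC50 of about 150 µM, so that concern does not apply. Her Ca2+ series also reached the falling limb, where a defect would appear.

She should finish with the ordinary analysis, fitting the rising and falling limbs separately to Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p). Here Po is open probability, A1 and A2 are the asymptotes, K is the half-maximal Ca2+ concentration and p is the slope. A confidence interval for the difference in inhibitory K will show how large a change could have escaped detection. With the routine check that the mutant stays closed without IP3, the note is ready to circulate.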